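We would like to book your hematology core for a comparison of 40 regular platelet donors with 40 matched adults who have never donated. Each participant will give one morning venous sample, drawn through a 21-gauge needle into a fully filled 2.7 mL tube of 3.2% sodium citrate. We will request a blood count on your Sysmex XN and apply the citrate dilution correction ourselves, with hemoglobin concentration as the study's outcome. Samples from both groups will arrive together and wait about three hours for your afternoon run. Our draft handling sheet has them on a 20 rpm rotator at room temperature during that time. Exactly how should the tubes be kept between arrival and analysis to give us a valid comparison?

My first thought is that three hours of rotation is a lot of handling for citrated blood. It could activate or clump platelets, and regular donors' platelets might respond differently from those of controls. That would concern me for a platelet count or function assay, but your outcome is hemoglobin, so I need a route by which it would change that measurement.

Could rotation damage red cells? At 20 rpm I expect very little hemolysis. In any case, the XN deliberately lyses the cells and measures total hemoglobin photometrically, so any that escaped earlier is still counted. Cell swelling could shift hematocrit and mean cell volume, but it leaves the hemoglobin per volume of whole blood unchanged.

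I also wonder about turbidity and clots. Small platelet aggregates should contribute negligible absorbance after dilution and lysis. A true clot could trap red cells, but a fully filled, properly mixed citrate tube should stay anticoagulated throughout this wait.

Might the citrate bias one group, if donors have lower hematocrits? Hematocrit affects how much the plasma is diluted, whereas hemoglobin is measured in whole blood. With 2.7 mL of blood and 0.3 mL of citrate, the correction is 3.0/2.7 ≈ 1.11 for everyone.

That leaves settling, which really can distort hemoglobin if a tube is sampled without being resuspended. Rotation prevents it, so I see nothing to gain by switching to stationary storage. Nor would I refrigerate, since hemoglobin is stable at room temperature for far longer than three hours.

I would keep your handling sheet as written, with the tubes capped on the 20 rpm rotator at room temperature until analysis. I expect no meaningful drift in hemoglobin and no handling bias between the groups, and I am highly confident of that.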